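On 25 nm citrate gold backfilled overnight with excess PEG-thiol and washed, unmodified cetuximab (an IgG) and VHH-122 (a single-domain antibody) end up undetectable by SDS-PAGE, even when added first. With a sulfur-terminated PEG linker, about half the input stays attached. Relying on plain adsorption for targeted particles can therefore leave you running cell or animal experiments with little more than PEG-coated gold.

The linker probably holds through a gold-sulfur bond. Unmodified antibody may be displaced by the thiol, or may adsorb poorly in the first place.

Results differ between labs, so check your own conjugate, whatever the antibody or particle size. Adsorb the antibody, then give half the batch your PEG-thiol backfill and half a thiol-free stabilizer such as Tween-20. Wash both and compare them with antibody-free particles on a dot blot of the target antigen.

If both halves bind well, keep adsorption. It also remains right for lateral-flow or immunogold reagents already validated after their actual blocking and washing. If only the backfilled half fails, use the linker or retest with less thiol. Extra antibody in that half's supernatant points to loss rather than masking by PEG. If both fail, use the linker or retest after adjusting adsorption pH and input.

Here is one way to attach antibody through the linker.

1. React the antibody with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate (OPSS-PEG-SVA) in HEPES-buffered saline, pH 8.6, overnight at 4 °C. Use a linker-to-protein ratio of 2.5:1 for IgG or 20:1 for a single-domain antibody.
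2. Mix with bare gold for two hours at 4 °C, adding 10 IgGs or 50 single-domain antibodies per 25 nm particle. Higher inputs may cause aggregation.
3. Add a large excess of 5 kDa methoxy-PEG-thiol, leave overnight at 4 °C, and wash by centrifugation.

To count attached antibodies, measure particle concentration by absorbance at 450 nm, using 1.1 × 10⁹ M⁻¹ cm⁻¹ for 25 nm gold. Strip with DTT, heat with SDS at 95 °C for 15 minutes, and pellet the gold. Quantify the supernatant by SDS-PAGE against unmodified and PEGylated standards, then divide moles of antibody by moles of particles. Report a blank lane as below your faintest visible standard.

Test your particles after their final backfill and wash. Unless adsorption passes that check, attach the antibody through the linker and plan to lose about half.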